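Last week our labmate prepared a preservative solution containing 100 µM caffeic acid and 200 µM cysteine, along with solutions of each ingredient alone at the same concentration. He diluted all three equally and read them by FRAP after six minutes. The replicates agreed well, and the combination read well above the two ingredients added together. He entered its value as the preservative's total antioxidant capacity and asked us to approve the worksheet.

Readings like these arise when a thiol and a phenol react together in the FRAP reagent. Cysteine produces little color alone, but a twofold excess can about double a phenol's response, and with caffeic acid the factor can approach five. Recycling of oxidized phenol is one unproven explanation, though counting one or two extra electrons per cysteine tends to predict too little. The surplus is assay bias and does not show a better preservative.

He should obtain the total by CUPRAC, mixing 2 mL of diluted sample with 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate, then reading at 450 nm after 30 minutes. Across his three solutions, 100 × (mixture − sum)/sum should lie within about 5% of zero.

For caffeic acid's contribution in FRAP, he should first add 0.5 µmol of mercury(II) acetate per mL of undiluted mixture, which is 2.5 moles per mole of cysteine. The blank should stay unchanged, and the result should match caffeic acid alone within about 10%. Mercury is highly toxic and must go into hazardous waste.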